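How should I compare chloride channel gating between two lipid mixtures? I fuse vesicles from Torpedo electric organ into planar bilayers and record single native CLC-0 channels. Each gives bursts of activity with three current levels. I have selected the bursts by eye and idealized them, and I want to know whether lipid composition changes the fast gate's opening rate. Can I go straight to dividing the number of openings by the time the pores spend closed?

Exclude zero-current events longer than about five fast closed-time constants first. Brief slow-gate closures survive selection by eye and lower the apparent opening rate, so altered inactivation could masquerade as altered fast gating. Even the inactivation-suppressed Y512A mutant has this problem, whereas C212S is much cleaner.

For each mixture, plot cumulative zero-current dwells semilogarithmically and fit the initial straight portion for τ₀. If τ₀ is 10 ms, cut at 50 ms. Remove each longer event's whole duration and both bordering transitions, then do your division. Check that your conclusion survives cutoffs from 4τ₀ to 10τ₀.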